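Bacteria that survive an antibiotic must tolerate it, or so a biofilm researcher might assume. But in catheter pieces implanted under rodent skin, survival can depend on whether the tube was left whole or slit open. Tissue blocks whole tubes and probably excludes the drug. Shelter can masquerade as resistance.

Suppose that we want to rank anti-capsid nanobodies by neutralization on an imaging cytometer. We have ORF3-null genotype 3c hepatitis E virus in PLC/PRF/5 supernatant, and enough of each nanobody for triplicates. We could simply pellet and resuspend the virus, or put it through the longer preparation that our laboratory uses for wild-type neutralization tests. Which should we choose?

Ask what each route leaves between agent and target, because an agent that cannot arrive scores as weak. The nanobody is our antibiotic, the capsid our biofilm, and an envelope our blocked tube.

The short route trusts the knockout to have opened that tube. In PLC/PRF/5 cells it hasn't: the mutant emerges in nearly normal quantities, enveloped, and stays so after pelleting. Serum antibodies are shut out, and nanobodies probably will be too, so we could discard our best candidate.

Choose the wild-type preparation, in which detergent does the scalpel's job. Use 1% sodium deoxycholate for 2 hours at 37°C, ultrafilter at 50 kDa, and dose by focus-forming units measured afterwards. Verify the opening with a known positive serum against treated and mock-treated virus.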